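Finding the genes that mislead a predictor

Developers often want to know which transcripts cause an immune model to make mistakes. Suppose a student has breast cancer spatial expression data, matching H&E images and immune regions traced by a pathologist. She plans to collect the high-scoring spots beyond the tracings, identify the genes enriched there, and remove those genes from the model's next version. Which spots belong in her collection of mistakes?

Immune tracings on breast cancer sections can omit whole infiltrates. Correct detections then enter the error set, and pruning their genes discards real immune markers.

Retain traced spots as positives. Take untraced spots scoring above the upper quartile plus 1.5 interquartile ranges, equally many random spots from that slide, and some traced spots. Have a second pathologist, blind to groups, scores and tracings, grade infiltration 1–3 on 100 × 100 micron H&E crops. Test for higher grades in candidates than random spots (one-sided Wilcoxon rank-sum). Remove confirmed infiltrates from the error set before searching for genes.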